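Colony PCR is meant to show that bacteria have taken up a plasmid. In Bacillus subtilis WB800, however, leftover cloning vector sits in the chromosome, unlisted in the usual genotype. Primers against a plasmid backbone can amplify it, making a failed transformation look successful.

The worm transgene wzIs30 is meant to let light trigger egg laying. For unknown reasons, two copies disrupt development of the egg-laying neurons in some animals, which could make a mutant seem defective in signaling. Each stock, adopted for one useful property, brings another that touches the readout.

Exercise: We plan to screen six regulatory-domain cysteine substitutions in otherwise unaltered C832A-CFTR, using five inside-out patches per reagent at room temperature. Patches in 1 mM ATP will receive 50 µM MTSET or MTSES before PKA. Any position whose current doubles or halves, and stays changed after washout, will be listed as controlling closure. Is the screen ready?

Solution: The scoring rule assigns every change to the newest modification, although the starting material has never faced the assay. Whatever that material does will be scored six times over.

Like the false PCR band, a positive can arise with nothing introduced: MTSET can raise C832A current two- to threefold, with or without PKA. Like the damaged neurons, the background can also supply a deficit: 50 µM MTSES can inhibit it strongly and irreversibly. Native cysteines are probably responsible, and washout excludes neither effect. All six positions could pass without mattering.

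Revise the screen as follows. Drop MTSES, because normalizing to a heavily inhibited control is unreliable. Since other laboratories' results are mixed, measure the parent on your own rig. Record at least three minutes in ATP, apply MTSET to a plateau, wash in ATP, and add 75 nM PKA. List only mutants whose fold increase with MTSET significantly exceeds the parent's, taking 12- to 21-fold as an example of a real response rather than a cutoff.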